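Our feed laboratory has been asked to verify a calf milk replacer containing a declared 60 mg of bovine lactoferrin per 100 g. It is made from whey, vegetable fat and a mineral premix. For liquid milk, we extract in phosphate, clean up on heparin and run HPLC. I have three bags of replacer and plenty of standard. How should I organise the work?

Establish recovery in the replacer before reporting any bag. Food components can retain lactoferrin, and calcium can hinder its capture on heparin. Solvent standards correct neither loss.

Add 60 mg/100 g to some portions and leave others unspiked. Extract each twice with warm 0.2 M phosphate, pH 8, pooling its extracts. Divide the difference between spiked and unspiked results by 60 and multiply by 100. If you reach about 90%, keep this buffer. It often serves well, although laboratories disagree considerably over partially hydrolysed formula, for reasons still untested.

If you fall short, switch to pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Include all four, as their benefit is greatest in combination. The urea will not prevent binding at this level, but letting the pH climb towards 8 costs recovery. At your low content, consider two or three extractions even with additives.

Support for this mixture comes from a single laboratory working on dairy foods, so validate it in your feed with spikes bracketing the declaration.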